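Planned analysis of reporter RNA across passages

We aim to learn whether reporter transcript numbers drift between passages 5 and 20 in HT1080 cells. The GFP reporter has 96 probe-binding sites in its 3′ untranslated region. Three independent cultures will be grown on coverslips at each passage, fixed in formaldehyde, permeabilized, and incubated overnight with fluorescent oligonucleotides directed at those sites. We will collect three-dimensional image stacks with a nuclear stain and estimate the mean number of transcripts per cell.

The counts will be read as ordinary single-molecule fluorescence in situ hybridization (FISH) data. Probes can alter this reporter when they enter living cells. In HT1080, electroporating ratiometric beacons, which are live-cell RNA probes, at 1.6–4.8 µM raises its mRNA and protein at 24 hours. Our cells will be fixed before they meet any probe. By then they can neither make RNA nor regulate its decay, so that rise cannot occur, whatever its mechanism.

The analysis will proceed as follows.

1. We will image all coverslips with the same illumination, exposure and section spacing, covering the full depth of the cells. This keeps spots equally visible at both passages.
2. We will choose fields using the nuclear stain, so that reporter brightness does not influence which cells are sampled.
3. We will outline each cell and exclude those cut by the image edge, because partial cells give partial counts.
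4. We will detect spots in three dimensions, applying one thresholding rule to files with their passage labels hidden. A spot spanning adjacent sections will be counted once.
5. We will record bright nuclear transcription sites separately, since each can contain several unfinished transcripts.
6. We will calculate each culture's mean as its total single-transcript spots divided by the number of cells scored. The culture will be the unit of replication, because cells on one coverslip share their history.
7. We will report the difference between passages with a confidence interval based on those culture means, and show the per-cell distributions alongside it.

The hybridization will use our usual probe concentration and overnight incubation. No live-cell dose series or probe-free expression comparison is needed. We will take the counts as estimates of abundance at the moment of fixation and compare the passages directly.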